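An estimate that responds to recording conditions can separate groups whose biology is identical. In calcium imaging, for example, following a fixed subset of neurons in slow frames can understate how strongly activity propagates, especially when the neurons are few. Animals with fewer recorded cells then seem to have different circuits.

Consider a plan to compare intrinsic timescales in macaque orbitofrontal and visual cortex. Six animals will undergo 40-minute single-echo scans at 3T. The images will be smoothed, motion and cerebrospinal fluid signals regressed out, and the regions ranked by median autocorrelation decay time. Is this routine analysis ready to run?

The groups being ranked are unlikely to be recorded equally well, and a sensitive estimator converts such inequality into apparent biology. Regions here correspond to the imaged animals, and signal quality, which suffers near air and bone, to neuron count. The direction differs, however. In smoothed human scans, ventromedial prefrontal voxels with poor signal can show longer autocorrelation, probably through slow artifacts. Macaque orbitofrontal cortex might therefore seem slower than it is.

This is only a suspicion in monkeys, and even human results are mixed, so the plan needs a test. Compute temporal signal-to-noise ratio (tSNR) as each voxel's mean before denoising divided by its temporal standard deviation, and plot decay time against it. See whether the regional order holds among voxels of similar tSNR. Finally, regress tSNR out of the map, and test whether the remainder recurs in an independent acquisition adjusted separately.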